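Because a protein's functions share components, a mutation can take away more than its designer intended. Today's reading gave me two examples.

Replacing the aromatic residues throughout TDP43's disordered segments stops it forming droplets and impairs RNA splicing. Droplets look necessary, but two of those residues support splicing independently. Changing only the phenylalanines prevents droplets while leaving splicing largely intact.

Replacing a cysteine in the enzyme AMPK, made in bacteria, also removes a phosphate elsewhere that steadies its drug-binding pocket. Possibly the cysteine's oxidation drives that phosphorylation. The mutant can seem insensitive to drugs although it still works. In both cases, an unplanned loss distorts the verdict.

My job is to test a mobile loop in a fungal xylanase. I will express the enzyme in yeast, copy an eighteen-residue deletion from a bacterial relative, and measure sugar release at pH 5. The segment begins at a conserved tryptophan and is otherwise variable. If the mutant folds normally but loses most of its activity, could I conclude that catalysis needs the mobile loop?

My deletion resembles the wholesale TDP43 substitution, with the tryptophan as the possible second casualty, since aromatic residues often stack against sugars. I could credit the mobile body with the work of one fixed contact. Unlike AMPK's phosphate, that contact couldn't be restored by treating the purified protein, so I need new constructs.

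Published loop boundaries can include a hinge that positions the substrate. Fish polymerase θ's loop 2 deletion removes a primer-binding arginine, and returning just that residue rescues hairpin extension. For my enzyme this remains a suspicion.

I will map both endpoints on a sugar-bound structure, then make an interior deletion, a tryptophan add-back and a tryptophan-to-alanine mutant. Across a thousandfold enzyme titration, two active deletions and a weak point mutant would implicate the hinge. Only if hinge-sparing deletions still impair a folded enzyme will I say that the body probably contributes.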